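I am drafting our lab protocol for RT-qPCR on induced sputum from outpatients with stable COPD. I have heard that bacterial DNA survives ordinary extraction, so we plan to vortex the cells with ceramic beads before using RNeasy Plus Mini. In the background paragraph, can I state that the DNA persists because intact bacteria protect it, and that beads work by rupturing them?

Only with a "probably". Bacterial DNA does remain after the eliminator column. Vortexing for 5 minutes in that kit's lysis buffer with mixed 0.5 and 1.0 mm ceramic beads, ahead of the column, makes it undetectable by endpoint PCR and gives lower Ct values than repeated DNase. You can say all that outright. Rupture of surviving bacteria is the leading explanation, but beads might instead help by homogenising a viscous lysate. Write, "Beads used with this kit clear detectable bacterial DNA, probably by opening bacteria that survive lysis."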